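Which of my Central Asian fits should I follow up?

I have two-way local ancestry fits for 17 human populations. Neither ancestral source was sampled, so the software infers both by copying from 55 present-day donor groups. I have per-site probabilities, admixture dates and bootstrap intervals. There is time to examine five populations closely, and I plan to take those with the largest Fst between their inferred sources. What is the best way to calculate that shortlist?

Best answer: Base the shortlist on how differently your donor groups relate to the two sources. Your software sees ancestry through those donors. If every group is about equally related to both sources, even very distant sources look alike to it. Across real populations, source Fst may therefore show almost no trend with expected accuracy.

First, give each segment to its likeliest ancestry to build partial source genomes. Put aside any fit with hardly anything in the minor source, since its Fst means nothing.

Next, calculate Weir–Cockerham Fst between the sources and from each source to all 55 groups. Use each site's own sample counts, because these change along the genome. Total the numerators and denominators separately, then divide.

Now comes the step that matters most. If a group's Fst values to the sources are A and B, score it as (A − B)²/[0.5(A + B)]. The mean score over groups is Rst. Sort your fits by it, which is fair because they share donors. There is no accepted pass mark.

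Then get expected accuracy from the haploid probabilities X at G sites:

E[r²] ≈ [ΣX² − (ΣX)²/G]/[ΣX − (ΣX)²/G].

For diploids, set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

Read the three numbers side by side. Poor accuracy and low Rst suggest unsuitable donors, particularly if source Fst is large. Poor accuracy despite high Rst suggests old mixing or a tiny minor contribution.

At the bottom of your ranking, see whether one group is nearest to both sources, and redate the event by another method. Those dates can be far too recent even with tight bootstrap intervals.

Rst is only a modest guide, with a narrow evidence base. Expected accuracy also trusts the model and tends to be optimistic. Before committing, simulate admixture, remove the true sources from the donors, and compare expected with actual accuracy.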